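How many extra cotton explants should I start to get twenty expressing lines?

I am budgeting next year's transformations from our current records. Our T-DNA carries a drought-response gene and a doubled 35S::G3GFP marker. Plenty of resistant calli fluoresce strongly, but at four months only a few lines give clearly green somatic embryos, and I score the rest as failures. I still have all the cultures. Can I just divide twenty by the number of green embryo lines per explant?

That calculation may greatly overestimate the work, because your failures may be good lines. In cotton, G3GFP can be as bright as sfGFP or Clover in callus and then go pale in embryos, while those two stay strong in the same vector with the same promoter. Doubled 35S is capable of strong expression in four-month somatic embryos, whatever you have read about early zygotic ones. Suspect the reporter first, and correct your count before scaling up.

1. Keep the pale lines. Test them by PCR for the transgene and by western blot for the reporter, and measure expression of your drought gene directly.
2. Rebuild the marker with sfGFP or Clover. If red is acceptable, tdTomato is the better screening choice and also colors tissue pink in white light. Avoid mRuby2. Use tobacco infiltration only to check that the new construct functions.
3. Regenerate several independent G3GFP and sfGFP lines side by side, keeping the backbone and promoter identical. Include an empty-vector control.
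4. Image callus, stage-matched embryos and regenerated organs with one set of green-channel settings. For each stage, calculate R = (G3GFP signal − background) / (sfGFP signal − background), taking background from matching empty-vector tissue.
5. If R falls after differentiation across lines, the variant is the likely cause. If both proteins fade, investigate the promoter or tissue.
6. Calculate explants needed = 20 / (verified independent expressing lines per starting explant). Add your usual allowance for losses between embryo and fertile plant. The results of step 1 give you a working estimate while the comparison grows.
7. In the next generation, check that fluorescence segregates with the transgene.

Do not apply a ready-made correction factor to your old scores. The brightness ranking is qualitative, comes from one cultivar and may include insertion effects. Only testing your cultures will tell you how many you missed.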